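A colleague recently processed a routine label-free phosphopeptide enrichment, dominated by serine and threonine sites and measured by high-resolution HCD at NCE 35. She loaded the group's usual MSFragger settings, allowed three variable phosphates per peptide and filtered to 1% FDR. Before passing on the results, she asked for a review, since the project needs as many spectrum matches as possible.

Rerun the search with phosphate entered exclusively as labile mass offsets. Her settings expect it to stay on the fragments, whereas most of it dissociates at this energy.

She should remove variable phosphorylation, choose labile mode and permit 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Delta mass localization and neutral loss removal should be on, the fragment remainder should be −18.01056, and diagnostic and peptide remainder ions should stay empty. She can then report shifts as variable modifications and use Percolator before filtering to 1% FDR. Site assignment belongs in PTMProphet's lability mode, without the phosphoric acid loss.

The removal is the step to insist on. Simply adding offsets to her existing settings creates a hybrid that still considers many poorly supported intact forms. Peptides with several phosphates do not need those forms, since a summed offset explains their mass. Offsets alone should beat that hybrid by around 15% here. With TMT the benefit would be a few percent, and at NCE 25 she could reasonably use either.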